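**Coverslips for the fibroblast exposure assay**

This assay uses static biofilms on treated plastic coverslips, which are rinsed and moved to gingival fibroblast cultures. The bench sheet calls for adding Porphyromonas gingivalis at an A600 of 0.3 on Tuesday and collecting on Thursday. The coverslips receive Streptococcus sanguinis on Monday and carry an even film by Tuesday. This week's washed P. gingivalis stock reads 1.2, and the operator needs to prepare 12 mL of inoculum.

Keep the density at 0.3. Heavy seeding can undermine a multi-day biofilm when P. gingivalis has to establish alone on bare plastic, and that situation calls for 0.01. Here it joins a day-old streptococcal biofilm, for which 0.3 is a suitable inoculum.

1. **Pre-reduce the assay medium for at least 48 hours.** P. gingivalis needs anaerobic conditions in a mixed culture too.
2. **Rinse and stain a spare Monday coverslip.** Retained crystal violet above a medium-only blank confirms that the receiving film is attached.
3. **Use a 48-hour anaerobic P. gingivalis culture, washed once in PBS and resuspended in the assay medium.** Washing limits carryover of spent broth. Read the A600 afterward, because some cells are lost in the wash.
4. **Combine 3 mL of stock with 9 mL of medium.** The stock volume is the target density times the final volume, divided by the stock density, or 0.3 × 12 / 1.2.
5. **Remove the old medium and run the inoculum down the wall of each well.** A direct jet could tear the existing film.
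6. **Incubate anaerobically without shaking until Thursday, feeding gently on Wednesday.** Fresh medium replenishes nutrients while the community develops.
7. **Rinse once, gently, in PBS before transfer.** This reduces the number of loose cells carried over to the fibroblasts.
8. **Test a parallel coverslip by species-specific qPCR.** Crystal violet cannot distinguish the two organisms. Expect P. gingivalis to be a small minority, around a couple of percent, so a low share is no reason to alter the inoculum. The signal includes dead cells and extracellular DNA and should not be reported as a viable count.

If you later add a control with P. gingivalis alone on bare coverslips, set its density separately.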